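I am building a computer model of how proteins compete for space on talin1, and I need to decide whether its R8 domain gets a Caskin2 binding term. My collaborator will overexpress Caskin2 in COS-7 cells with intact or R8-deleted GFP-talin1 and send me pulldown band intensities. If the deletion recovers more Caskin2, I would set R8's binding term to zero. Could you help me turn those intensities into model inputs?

Most people would assign sites according to which deletions weaken the band. That fails here: in COS-7 overexpression pulldowns, deleting R8 increases Caskin2 recovery, yet R8 binds Caskin2 directly. The reason remains open. Zeroing that term would erase a real site from every simulation.

Ask your collaborator to divide recovery by captured talin1, include Caskin2 with its talin-binding motif disabled, and test fragments for additional sites. Take R8's affinity from a titration with the purified, unmutated domain. Keep its binding term in the model.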